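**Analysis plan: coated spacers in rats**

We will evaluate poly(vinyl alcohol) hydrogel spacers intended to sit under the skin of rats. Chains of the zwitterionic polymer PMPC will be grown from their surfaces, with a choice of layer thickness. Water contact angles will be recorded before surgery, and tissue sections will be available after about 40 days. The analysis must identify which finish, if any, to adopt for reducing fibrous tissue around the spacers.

Contact angle will not determine selection. On this gel in the mouse abdomen, perfectly wetting micrometre PMPC thickens capsules severalfold over bare gel, whereas nanometre PMPC barely affects wetting and prevents encapsulation at 40 days. That pattern may not carry over to rat skin, but if it does, selecting by wetting would favour the most scarring spacer.

We will therefore include a short brush, made by adding free initiator, and implant every candidate alongside bare and initiator-only spacers. Capsule frequency and thickness will be the endpoints, and we will adopt only a finish that outperforms bare gel.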